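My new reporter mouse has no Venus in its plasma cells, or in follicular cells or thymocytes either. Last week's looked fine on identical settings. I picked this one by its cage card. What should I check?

Most likely this mouse doesn't carry the reporter. Cage cards often describe the cross or the whole litter, so you may have picked a negative littermate. Check its ear mark against the genotyping record, then run the Venus PCR on fresh tissue or leftover cells, with a known carrier, a wild type and an internal control band. If the line needs Cre, check that too.

Meanwhile, run any Venus or GFP-positive cells, or fluorescent beads, to confirm that the detector is working, since identical settings won't reveal a swapped filter. Look at the uncompensated data as well. If you fixed or permeabilized this time and not last week, repeat on live cells, because that can destroy the signal.

If the mouse is a carrier and the cytometer is fine, suspect transgene silencing. Check its siblings and parents, and breed only from animals that express well.

Before the next experiment, run a drop of blood alongside a wild type to confirm Venus expression before you commit the mouse. If this one proves negative, its files make a useful background control.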